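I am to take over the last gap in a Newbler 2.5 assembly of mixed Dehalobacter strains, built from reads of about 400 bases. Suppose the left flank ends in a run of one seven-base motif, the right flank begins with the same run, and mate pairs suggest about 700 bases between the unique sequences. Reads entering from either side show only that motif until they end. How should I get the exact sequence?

Most people would order primers and sequence across it, and so will I. Existing contigs would help if the gap held a collapsed repeat whose tip came from another locus, since I could trim the tip and merge the overlaps. But this is a short-motif array longer than my reads. Overlaps would fit at many offsets, and no trimming could tell me the number of units. I will amplify from the unique sequence on either side, size the product, and Sanger sequence it in both directions.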